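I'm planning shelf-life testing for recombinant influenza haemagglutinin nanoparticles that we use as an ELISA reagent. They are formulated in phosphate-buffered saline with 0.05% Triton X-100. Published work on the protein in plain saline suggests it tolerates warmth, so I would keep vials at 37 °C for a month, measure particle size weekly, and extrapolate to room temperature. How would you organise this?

Your vials contain Triton, whereas the published protein had none. That is grounds for a check, though it doesn't show that your haemagglutinin is less stable. A scaffolded ancestral SARS-CoV-2 receptor-binding domain melts near 37 °C in 0.75% CHAPS, some 12 °C under its reported value, for reasons still unsettled. Other labs' detergent results go in both directions.

Melt a single lot with and without Triton over 20–95 °C in one session. Triton's own fluorescence can swamp tryptophan, so use differential scanning calorimetry with matched buffer blanks. Note where unfolding starts in the real formulation. If it has begun by 37 °C, decay there may say little about room-temperature storage. If Triton leaves the curve unchanged or raises it, no extra cooling is needed on its account.

Add a weekly receptor-binding measurement against vials stored at −70 °C, because normal size does not guarantee activity.

Base the shelf life on binding at the actual storage temperature, and keep the 37 °C arm only if it lies below the onset.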